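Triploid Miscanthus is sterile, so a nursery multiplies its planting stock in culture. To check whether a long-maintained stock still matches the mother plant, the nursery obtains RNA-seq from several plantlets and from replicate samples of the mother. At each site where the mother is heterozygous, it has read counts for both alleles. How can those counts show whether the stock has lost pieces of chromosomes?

Begin with one cell. An allele on one of three chromosome copies has fraction 1/3. Now delete that copy in a proportion f of cells. The average cell holds 1−f copies of the allele among 3−f in total, giving (1−f)/(3−f). This equals 1/5 at f = 1/2 and zero at f = 1. Where the two surviving copies differ, their fractions approach 1/2.

Each plantlet grows from a small sample of the culture's cells, so f belongs to the plantlet, and even to the organ. Pooling f = 1 equally with f = 0 gives about 1/6, which looks heterozygous. Requiring agreement also fails: if a proportion p of plantlets shows the deletion, n independent plantlets all show it with probability p^n. For p = 0.8 and n = 3, it is missed about half the time.

Therefore, compare each sample with the mother separately. Genes within one deletion share f, so their joint shift supplies the evidence. Reserve replicate agreement for point markers, which lack such support.

Because expression only approximates dosage, confirm allele loss and copy number in DNA. Then estimate p from dozens of plants and f from several organs.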